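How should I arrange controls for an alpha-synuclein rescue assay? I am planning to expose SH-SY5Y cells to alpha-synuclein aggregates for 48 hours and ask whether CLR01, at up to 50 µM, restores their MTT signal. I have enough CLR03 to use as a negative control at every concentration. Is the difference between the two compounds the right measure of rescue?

It is at doses where CLR03 leaves your cells alone, so establish that range first. In human foreskin fibroblasts in serum-free MEM, CLR03 reduces the 24-hour MTT signal above about 17 µM, although 50 µM CLR01 is tolerated. Those numbers may not transfer to your cells or to two days of exposure. A similar drop would, however, widen the gap between your compounds and pass for rescue.

On one plate without aggregates, compare vehicle with each compound at 5, 15, 25, 35 and 50 µM in your assay medium. At 48 hours, read MTT and count nuclei. Choose the pass mark beforehand, for example 90% of vehicle on both, and give each compound its own ceiling. A dose that lowers only MTT needs an independent viability assay before you use it.

In the rescue experiment, retain compound-only wells to monitor viability. Pair the compounds wherever both passed, even if that is the whole range, and judge specificity there. Present any tolerated CLR01 dose beyond CLR03's ceiling as a comparison with vehicle only.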